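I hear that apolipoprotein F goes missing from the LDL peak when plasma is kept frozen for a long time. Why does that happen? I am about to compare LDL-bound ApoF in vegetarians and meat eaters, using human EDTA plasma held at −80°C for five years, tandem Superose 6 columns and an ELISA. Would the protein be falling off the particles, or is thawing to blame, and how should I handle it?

It probably dissociates from LDL, but that is an inference. What is seen, in one laboratory's experience with columns like yours, is that the LDL peak gradually loses ApoF at −80°C while a new peak appears near 96 kDa. About a fifth goes within six months, and little is left after long storage. The 470 kDa pool associated with HDL appears to stay put, which points to LDL as the source.

Thawing alone doesn't account for it. The profile withstands several freeze-thaw cycles, so a quick test of that kind would give you false comfort.

Plasma frozen for no more than two months would avoid the problem. For your five-year-old set, I would proceed this way.

1. Plan on adding the LDL and 96 kDa peaks, since LDL alone would miss most of what you want. Keep both diet groups in EDTA and balance their storage times.
2. Take lipid readings before filtering the thawed plasma at 0.45 µm. You will keep the ApoF but lose as much as half the triglyceride.
3. Inject 250–500 µL and collect 1 mL fractions, placing LDL by cholesterol and 96 kDa by size standards. Start the ELISA before LDL and continue beyond albumin.
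4. Run one of your oldest tubes alongside fresh EDTA plasma, avoiding high-triglyceride samples because their LDL may have no detectable ApoF. A 96 kDa peak unique to the old tube supports adding it. If there is none and LDL still has clearly measurable ApoF, the LDL peak should do.
5. Cut the peaks at the valleys and total concentration times volume in each. All three should account for about 90% or more of the injected ApoF.
6. Add the LDL and 96 kDa amounts, which is the step that assumes dissociation. Divide by the injected plasma volume or, for ApoF per particle, by apoB in the whole LDL peak, using moles for both.

Even excellent recovery won't prove the new peak's source, and summing isn't shown to give back the pre-freezing value. Use the sum, and describe it as an estimate.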